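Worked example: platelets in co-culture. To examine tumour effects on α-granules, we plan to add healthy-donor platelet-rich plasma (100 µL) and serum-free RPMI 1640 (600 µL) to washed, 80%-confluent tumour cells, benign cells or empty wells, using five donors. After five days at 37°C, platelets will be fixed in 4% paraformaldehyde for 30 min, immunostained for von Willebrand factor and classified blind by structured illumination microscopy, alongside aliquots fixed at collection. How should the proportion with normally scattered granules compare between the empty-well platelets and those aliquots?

The proportion with normally scattered granules should be substantially lower in the empty wells than in the aliquots fixed at collection, and there may be relatively few intact platelets left to score.

It is tempting to expect a match because neither sample meets tumour cells. However, platelets have no nucleus and last only about seven to ten days in the circulation, and a fresh sample already contains platelets of all ages. Blood banks keep them for about five days by using gas-permeable bags, agitation and a temperature near 22°C. They deteriorate much faster at 37°C, and here their plasma is also diluted sevenfold.

Over five days, many will settle onto the well surface, activate, lose their discoid shape or die. Their granules will cluster, fuse or release von Willebrand factor, leaving clumped, faint or absent staining. Most platelets fixed at collection should instead show separate puncta scattered through the cytoplasm. The exact fall cannot be predicted, and scoring only intact survivors will understate the damage.

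All three culture conditions share this ageing, but it still matters because a badly degraded control leaves little normal pattern for tumour cells to alter. Differences between wells could also reflect how quickly each cell layer exhausts and acidifies the medium.

Shorten the co-culture to hours, using a pilot at roughly 1, 4 and 24 hours. Choose the longest interval at which empty-well platelets still resemble fresh ones in count, granule pattern and surface P-selectin.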